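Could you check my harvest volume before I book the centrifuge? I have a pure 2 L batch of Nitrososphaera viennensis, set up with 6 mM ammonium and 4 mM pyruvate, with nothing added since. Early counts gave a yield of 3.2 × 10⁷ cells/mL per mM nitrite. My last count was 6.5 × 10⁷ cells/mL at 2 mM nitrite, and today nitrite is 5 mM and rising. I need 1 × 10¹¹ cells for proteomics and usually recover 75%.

A hurried calculation from your last count would have you spinning down the whole batch, when less than half will do. You can use today's nitrite to bring that count up to date.

Such extrapolation misleads when ammonium has been raised without enough pyruvate. Pyruvate is spent removing peroxide, and a culture that runs short can keep making nitrite after it stops dividing. The working requirement is half the total molar ammonium, or 3 mM in your case. You supplied 4 mM, so the ordinary calculation applies.

First, add the growth since your count: 6.5 × 10⁷ + (5 − 2) × 3.2 × 10⁷ gives about 1.6 × 10⁸ cells/mL.

Next, divide the target by that density and your recovery: 1 × 10¹¹ ÷ (1.6 × 10⁸ × 0.75) gives about 830 mL.

Take 900 mL today for a little margin, and pellet it as you normally would. There is no reason to supplement the medium or discount the estimate.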